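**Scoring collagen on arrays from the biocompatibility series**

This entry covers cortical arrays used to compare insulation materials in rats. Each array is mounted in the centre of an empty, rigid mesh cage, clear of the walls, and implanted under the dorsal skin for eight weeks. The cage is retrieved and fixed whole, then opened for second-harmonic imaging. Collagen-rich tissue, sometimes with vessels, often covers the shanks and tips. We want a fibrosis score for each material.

Score this tissue as new growth. Origin is in doubt when an array has been pulled from cortex, because native pia can travel with it and cover the tips. Such specimens need their vessels matched to a pre-insertion photograph and their recordings checked for penetration. These arrays began in an empty cage under the skin and never touched pia, so standard scoring applies.

1. Leave the array on its mount and image it before cleaning. Trim surrounding tissue without tugging, because stripping the attached layer lowers the score.

2. Collect tiled stacks across the entire device with the same optical settings for every specimen. Ingrowth can be patchy, and signal strength depends on the settings.

3. Set a background threshold from an unimplanted array of the same material. This prevents signal from the device being counted as collagen.

4. Inspect side views and mark the base, shank, and tip regions. A single projection can make tissue at the base appear to cover a tip.

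5. Mask distinct vessel walls consistently if they are present. The score concerns the fibrous matrix, and vessel walls contribute their own collagen.

6. For each region, divide the collagen-covered surface by the assessable surface, and measure the layer's thickness. Record obscured regions as missing, since poor optical access does not show that collagen is absent.

7. Add a nuclear stain to promptly fixed specimens. This distinguishes cell-rich tissue from sparsely populated matrix, which the collagen signal alone cannot do.

8. Average the electrodes within each array, and compare materials with the animal as the independent unit. Adjacent electrodes share one tissue response. Keep material identities hidden until scoring is finished.

9. Report the result as subcutaneous fibrous encapsulation at eight weeks. Name the site, because the same material may provoke a different response in brain.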